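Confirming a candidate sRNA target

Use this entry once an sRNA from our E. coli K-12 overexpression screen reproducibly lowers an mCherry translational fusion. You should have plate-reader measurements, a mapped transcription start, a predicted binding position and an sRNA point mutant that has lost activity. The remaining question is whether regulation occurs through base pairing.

1. Search the leader and early codons for all complements to the mutated sRNA segment, including weak and wobble matches. One mutation can break two duplexes.
2. Restore complementarity at each site separately and together, because repairing one may leave another necessary contact broken.
3. Measure every fusion with both sRNAs against its own empty-vector control, since edits can shift basal expression.
4. Withhold rejection until the combined construct is tested. A real site, altered alone, can give no rescue and leave wild-type repression in place.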